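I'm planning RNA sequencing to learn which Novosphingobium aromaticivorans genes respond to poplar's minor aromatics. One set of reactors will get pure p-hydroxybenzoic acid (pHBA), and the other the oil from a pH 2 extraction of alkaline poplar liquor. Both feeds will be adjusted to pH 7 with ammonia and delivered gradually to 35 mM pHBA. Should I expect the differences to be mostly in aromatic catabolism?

Matching two solutions for pH and substrate doesn't match them for the base needed to get there. The one with more acidic impurities ends up with more salt, which becomes a second, unlabelled treatment.

Your pure feed will supply 35 mM ammonium. The oil can need about four times as much, probably because it contains other acids, so it could supply 140 mM. Conversion in this organism declines beyond roughly 100 mM. I'd therefore suspect broad stress responses, along with effects of leftover pHBA, all of which you might wrongly credit to minor aromatics.

Prepare the poplar feed by extracting into ethyl acetate at pH 5.5, washing the pHBA back into plain water, and concentrating to around 75 mM before neutralizing. Measure the ammonium-to-pHBA ratio in both feeds, aiming near 1. This cleanup may also remove aromatics that interest you, so profile the extract and test any missing ones as pure additions. Commit samples to sequencing once the ratios are close and projected ammonium, including pH control, is below 100 mM in both sets.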